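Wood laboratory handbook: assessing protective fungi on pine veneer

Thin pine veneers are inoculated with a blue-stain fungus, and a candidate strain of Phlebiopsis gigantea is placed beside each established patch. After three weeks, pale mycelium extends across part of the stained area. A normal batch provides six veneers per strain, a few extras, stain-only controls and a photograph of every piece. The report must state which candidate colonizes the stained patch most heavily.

Most people would first trace the pale area and rank strains by percent cover. That measures surface spread, but it gives sparse and dense mats the same score and omits hyphae inside or under the wood. Measure Phlebiopsis DNA in the entire patch instead.

1. Section the extra veneers across the contact zone to see how deep growth runs. Support for this approach comes from limited work on agar, so check how it applies to wood.
2. Cut around each stained patch and keep its full thickness, with the mycelium on both faces. This step matters most, because swabs miss buried hyphae and punches miss uneven ones. Discard the surrounding wood.
3. Weigh, freeze and mill each patch separately, then extract a weighed portion. Thorough milling makes that portion representative.
4. Run absolute qPCR with Phlebiopsis-specific primers. The target must have equal copy number across strains, ideally one per genome, or the ranking will be biased. Stain-only controls must be negative.
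5. Fit Cq = a + b × log10(copies) to a tenfold series of known standards, so that cycles convert to counts. Accept an efficiency, 10^(−1/b) − 1, of about 90–110%.
6. Test diluted extracts, because wood compounds can inhibit PCR. A tenfold dilution should add about 3.3 cycles.
7. Calculate copies per patch as 10^((Cq − a)/b) × dilution factor × (elution volume/template volume) × (patch mass/extracted mass). Report this total, since the candidate's fraction of DNA also increases when the stain fungus dwindles.
8. Compare mean log10 totals, treating each veneer as one replicate because wells from it share a harvest. A gap of d means a 10^d-fold difference.

Record cover and sporulation alongside the totals. Spores and dead hyphae also contain DNA, and protection of timber needs its own test.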